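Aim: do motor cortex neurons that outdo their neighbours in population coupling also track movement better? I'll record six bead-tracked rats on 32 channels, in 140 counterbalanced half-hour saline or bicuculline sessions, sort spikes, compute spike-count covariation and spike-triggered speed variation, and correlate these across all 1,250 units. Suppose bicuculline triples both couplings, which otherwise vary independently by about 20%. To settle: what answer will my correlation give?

Let's draw population coupling on one axis and movement coupling on the other, and ask what separates two points. We want to compare neighbours, but 1,250 units over 140 sessions is only about nine per session, so almost every comparison is between different recordings, and about half are between drug and saline.

We put the saline cloud at (1, 1), with a spread of 0.2, and the bicuculline cloud at (3, 3), with a spread of 0.6. Each is round, because the couplings vary independently. Might the drug cancel, since it multiplies both measures equally? It would in their ratio, but in a correlation that shared shift is exactly what counts as covariance. Counterbalancing handles order effects and leaves the shift intact.

How large is it? With equal groups, the separation contributes 1 to the covariance and 1 to each variance. Scatter within the clouds adds the average of 0.04 and 0.36, or 0.2, to each variance and nothing to the covariance. We get 1 divided by 1.2. Differences between rats or sessions could contribute too, but would have to rival a threefold effect to change this picture.

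So we should expect a highly significant correlation of roughly 0.8, produced by bicuculline, even though neurons that outdo their neighbours track movement no better. To answer your question, we take logs, subtract each session's mean from both measures, and correlate the residuals separately for saline and drug, allowing for clustering by session and rat. Under your supposition, that gives approximately zero.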